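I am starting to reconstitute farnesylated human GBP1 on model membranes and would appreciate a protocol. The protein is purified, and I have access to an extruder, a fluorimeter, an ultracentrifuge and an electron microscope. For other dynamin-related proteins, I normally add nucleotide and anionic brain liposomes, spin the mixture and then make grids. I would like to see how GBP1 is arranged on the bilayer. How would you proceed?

Your choice of brain extract matters most. Activated GBP1 either inserts its farnesyl groups into membrane or hides them within soluble polymers, and negative charge does not guarantee insertion. Folch fraction I yields mostly free discs and stacks, even with 10% phosphatidylserine or 10% PI(4,5)P2. Because these polymers sediment, your usual spin would look successful either way.

1. Make liposomes from brain polar lipid extract. If you must use Folch, include 25% cholesterol and keep polar extract as a positive control. Why cholesterol helps is unproven. Extrude to 100 nm.

2. For binding measurements, include 0.5% rhodamine-PE in the lipids and attach Alexa Fluor 488 near the protein's C-terminus.

3. Combine 10 µM GBP1 and 0.5 mg/ml liposomes in a magnesium-containing buffer. Excite at 495 nm and record baseline emission at 520 and 590 nm.

4. Add 200 µM GDP, 300 µM AlCl3 and 10 mM NaF, leave for 10–15 minutes at room temperature, and read again. Avoid substituting GTP, because assembly is then transient.

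5. Subtract the emission from directly excited rhodamine and calculate I590/(I590 + I520) for both readings. A clear increase indicates binding. Sedimentation without an increase suggests free polymers.

6. Titrate protein until the ratio levels off. Expect this near 10 µM on polar extract, and repeat for every mixture.

7. Dilute tenfold and negatively stain, preparing a liposome-free reaction in parallel. Inspect both the vesicle edges and the spaces between them.

8. Score a fringe about 28 nm thick along the vesicle outline as a coat, provided FRET agrees. Score hub-and-ring discs about 59 nm across, and short tubes striped every 8 nm, as polymers. These cryo-EM dimensions may shift in stain.

Treat the lipid preference as qualitative and confirm it with your own batch, since results are mixed across laboratories. Do not assume it extends to other GBPs or to bacterial surfaces.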